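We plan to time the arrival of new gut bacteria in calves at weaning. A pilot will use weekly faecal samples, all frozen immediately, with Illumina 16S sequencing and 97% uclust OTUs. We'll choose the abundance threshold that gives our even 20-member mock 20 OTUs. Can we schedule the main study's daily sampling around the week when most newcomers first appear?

Growth during storage is the usual fear, but immediate freezing deals with it. My concern is that you're calibrating on large signals in order to detect small ones. Limits suited to strong positives selectively reject weak ones, just as standard amplitude requirements would probably exclude many real proton currents in tiny immune cells.

Newcomers may stay scarce for weeks, unlike anything in your mock. You could miss them altogether or date only those that bloom, and schedule the wrong week.

Before fixing dates, stop tuning the threshold to the mock. Drop OTUs with one or two reads, start at 0.005% of total reads, and see whether the week holds at neighbouring cutoffs. If the mock stays several-fold too rich, check for missed chimeras and for calf reads, since leakage could mimic early arrival. Then swap uclust for UPARSE, mothur or a denoiser, which usually leave far fewer false OTUs.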